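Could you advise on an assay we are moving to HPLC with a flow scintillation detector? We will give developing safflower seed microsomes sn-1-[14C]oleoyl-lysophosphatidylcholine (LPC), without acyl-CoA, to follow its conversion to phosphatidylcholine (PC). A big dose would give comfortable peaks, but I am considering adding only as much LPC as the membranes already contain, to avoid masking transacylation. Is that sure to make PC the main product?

Yes. With these membranes and this LPC species, a dose near the endogenous level makes PC the main product under the conditions below. You will still see a free fatty acid peak, because some hydrolysis continues.

The big dose can send most of the label into free fatty acid, leaving transacylation looking slight on any detector. That effect rests on limited evidence, and nobody knows where it begins. It might reflect enzyme saturation or detergent action, so an exact match to the pool may be unnecessary.

First measure the LPC in your preparation and add a similar amount. The working recipe is 4 nmol of labelled LPC per 360 µg of protein in 0.1 M phosphate, pH 7.2, at 30 °C. Incubate for up to 16 minutes, stopping before the LPC is used up, and carry a heated-membrane blank through the procedure. If the peaks are small, use a higher specific activity or combine replicate extracts.

Next, make sure your gradient separates diacylglycerol (DAG) from free fatty acid, as well as LPC from PC. DAG can account for roughly a quarter of the product radioactivity. It is probably made from the new PC, so report both PC alone and PC plus DAG.

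Then collect some PC before it mixes with scintillant and treat it with phospholipase A2. You need substantial label in the fatty acid released from sn-2 to credit transacylation, since acylation by leftover acyl-CoA keeps it mostly at sn-1.

When converting peak areas to amounts, allow for about twofold dilution by native LPC. Call the results estimates, because the correction assumes full mixing and equal reactivity, and LPC species do differ.

Finally, if the big dose still appeals, run it beside 1 and 10 times the pool at the same protein concentration. Adopt it only if the product proportions agree. Otherwise stay near the pool and report how the proportions vary with dose.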